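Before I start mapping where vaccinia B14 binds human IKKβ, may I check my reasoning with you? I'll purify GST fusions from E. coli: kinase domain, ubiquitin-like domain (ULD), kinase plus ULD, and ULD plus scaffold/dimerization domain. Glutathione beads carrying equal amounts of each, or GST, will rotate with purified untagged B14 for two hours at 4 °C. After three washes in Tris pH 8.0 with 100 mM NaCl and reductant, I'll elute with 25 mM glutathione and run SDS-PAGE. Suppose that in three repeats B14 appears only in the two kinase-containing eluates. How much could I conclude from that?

Let's draw the five lanes. B14 comes down with kinase and kinase plus ULD, but not with ULD, ULD plus scaffold, or GST. The one piece shared by the positives and missing from the negatives is the kinase domain.

Could B14 be sticking to GST or the beads? To explain our pattern, that sticking would have to occur in two tubes and vanish in three others carrying the same resin and tag at equal loading. Glutathione elution also favours material attached to the fusion. We can dismiss that one.

Next we ask whether the band really reflects binding to the kinase. Kinase fragments made in E. coli can be partly degraded or misfolded, so they might contribute a band near B14's roughly 17 kDa or offer a sticky surface. A bait-only lane settles the first point. For the second, aggregates would have to capture visible amounts of B14 reproducibly in two different constructs, hold it through washing and elute with glutathione. That is possible, but less likely than ordinary binding if the fusions are soluble and reasonably clean.

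Finally, how much weight can our negatives bear? Three washes can remove a partner that dissociates quickly, and an isolated fragment may lack the shape it has in the full protein. A weak additional contact with the ULD or scaffold could easily go unseen. That limits what we can exclude, without undermining the positives.

So your reasoning holds. With purified components, we can conclude that B14 binds IKKβ directly, that the kinase domain is sufficient, and that neither the ULD nor the scaffold domain is required for binding under these conditions. We can't yet say that the kinase domain is the whole interface, how tight the binding is, or whether it causes inhibition. Finer mapping within the kinase domain, checked against full-length IKKβ, is the sensible next step.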